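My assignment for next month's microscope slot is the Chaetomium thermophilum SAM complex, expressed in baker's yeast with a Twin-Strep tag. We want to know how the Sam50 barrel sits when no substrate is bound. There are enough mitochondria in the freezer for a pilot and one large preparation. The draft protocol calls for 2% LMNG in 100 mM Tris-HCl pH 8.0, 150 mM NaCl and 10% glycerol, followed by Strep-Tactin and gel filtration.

That buffer leaves SAM free to form upside-down dimers through its barrel edges. Their gates are open, which would muddy exactly the question I am asking, and I have too little material to throw them away at the end.

My main edit is therefore 200 mM arginine in three places: extraction, wash and elution. I will readjust the pH, suspend cold membranes at about 10 mg/mL with protease inhibitors, and add the LMNG last for 1.5 hours. The wash will be 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.02% GDN plus the arginine, with 2.5 mM desthiobiotin added to elute. Gel filtration needs only 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.

Half the pilot will go without arginine so that I can measure the benefit on a blue-native gel, including after concentration to 5–6 mg/mL. I expect enrichment rather than a complete switch. If single complexes dominate and SDS-PAGE shows every subunit, I will commit the remaining mitochondria and check the class averages for residual pairs.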